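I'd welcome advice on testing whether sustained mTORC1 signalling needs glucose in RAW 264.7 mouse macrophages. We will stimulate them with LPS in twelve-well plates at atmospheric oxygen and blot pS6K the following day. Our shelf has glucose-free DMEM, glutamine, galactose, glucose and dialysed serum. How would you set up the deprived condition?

You will be withdrawing one source of energy and watching a signal that responds to energy from any source. Whenever something else can hold up a measurement, the thing removed gets too little credit. Plant immunologists meet this when they delete a receptor's recognition domain and still recover its target with it, since the remainder of the receptor supports the association.

For you, the remaining support could be mitochondrial ATP, particularly if you reach for galactose. Activated mouse dendritic cells given that sugar stop producing nitric oxide and respire more, so AMPK is not triggered and mTORC1 keeps working. Your macrophages also make nitric oxide after LPS, which makes me suspect the same false negative, though it needs testing.

I would deprive them by reducing glucose and putting nothing in its place, as a galactose swap asks a different question. Start with 8 hours of LPS in normal medium, wash, and give 10, 2, 1 or 0 mM glucose with dialysed serum for about 20 hours. Check survival, include 20 nM rapamycin, and blot pACC alongside pS6K. An extra 10 mM galactose well will test my suspicion: both bands should stay near control levels there, while pACC rises and pS6K falls in low glucose.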